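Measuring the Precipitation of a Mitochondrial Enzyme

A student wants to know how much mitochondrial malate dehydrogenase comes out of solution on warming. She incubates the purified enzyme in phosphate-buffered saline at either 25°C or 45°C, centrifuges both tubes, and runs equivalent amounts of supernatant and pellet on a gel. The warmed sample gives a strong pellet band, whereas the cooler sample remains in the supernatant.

Pellets can overstate aggregation when membrane proteins are gently extracted from cells or organelles, and such lysates should be compared with and without sonication before spinning. Here the starting material is a pure, soluble enzyme, with no membranes and no extraction to be incomplete. The ordinary reading therefore holds: the enzyme aggregated on warming. Calculate pellet/(pellet + supernatant) at each temperature, verify that the fractions account for the starting protein, and report the difference. Sonication is unnecessary and could break up loose precipitate that the student intends to count.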